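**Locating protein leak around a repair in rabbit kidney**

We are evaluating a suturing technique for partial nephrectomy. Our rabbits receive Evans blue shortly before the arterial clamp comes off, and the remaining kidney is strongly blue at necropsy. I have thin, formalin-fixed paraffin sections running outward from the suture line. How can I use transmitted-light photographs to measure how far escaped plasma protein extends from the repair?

**Best answer**

Immunostain for albumin with an antibody validated for rabbit tissue, then plot the percentage of tubules with luminal or diffuse cytoplasmic staining against distance from the sutures. Exclude vessels and reabsorption droplets, quench endogenous peroxidase and include a no-primary control.

A border drawn from blue on these slides would probably outline where blood returned. Intravascular dye stays visible, while escaped dye can go unseen despite strong gross color. This expectation rests on limited rat evidence, so verify it by comparing neighboring unstained and immunostained sections. Use the necropsy appearance to confirm overall leak.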